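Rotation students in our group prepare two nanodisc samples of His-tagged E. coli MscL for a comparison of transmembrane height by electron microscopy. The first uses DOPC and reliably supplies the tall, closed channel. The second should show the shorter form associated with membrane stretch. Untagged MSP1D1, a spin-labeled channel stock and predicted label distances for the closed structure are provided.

1. Choose DSPC for the second sample. Although DMPC forms thinner bulk membranes, it fails to flatten MscL in discs, whereas DSPC promotes flattening.
2. Assemble for 40 minutes without heating, then add detergent-removal beads overnight at 4 °C. Remaining far below DSPC's melting temperature may underfill the discs and stretch their contents, though this is speculative.
3. Measure labeled versions of both samples by DEER before microscopy. Require a repeatable shift away from the closed prediction beyond that seen with DOPC, because well-formed discs alone reveal nothing about conformation.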